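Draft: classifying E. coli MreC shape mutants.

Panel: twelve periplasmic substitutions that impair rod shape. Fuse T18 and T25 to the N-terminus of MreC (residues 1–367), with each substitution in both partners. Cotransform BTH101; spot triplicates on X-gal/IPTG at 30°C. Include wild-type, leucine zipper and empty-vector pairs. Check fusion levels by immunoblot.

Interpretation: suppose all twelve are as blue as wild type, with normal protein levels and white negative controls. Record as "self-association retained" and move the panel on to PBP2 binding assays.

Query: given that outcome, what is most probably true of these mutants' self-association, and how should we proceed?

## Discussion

The usual reading is that blue colonies show intact self-association, so the shape defects must lie elsewhere, perhaps in PBP2 binding. Normal immunoblots make instability unlikely, white negatives exclude spontaneous reporter activity, and placing each substitution in both partners prevents a wild-type fusion from compensating.

Could a mutant nevertheless be defective in self-association and remain fully blue? The reporter only needs T18 and T25 to come close. Full-length MreC has a membrane anchor, a coiled coil that supports dimerization, and a beta-rich domain, and MreC proteins can assemble beyond dimers into larger arrays. A substitution that breaks contacts between dimers could impair rod shape while leaving the dimer, and therefore the signal, intact. BTH101 also supplies native MreC and its elongasome partners, which could hold two defective fusions together. Finally, X-gal color saturates, hiding partial losses.

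These mechanisms apply directly to this design, where a single periplasmic substitution would seldom remove every route to proximity. Twelve blue results are thus expected whether or not higher assembly is damaged. Quantitative beta-galactosidase measurements would address saturation, but would still not distinguish dimers from larger assemblies.

Most probably, the mutants still form dimers or otherwise come together in the membrane, while their higher-order self-association remains untested. Because they were chosen for loss of function, there is a substantial chance that some are defective at that level, although the plates cannot say which or how many.

Record the outcome as "two-hybrid signal retained, oligomeric state unresolved." Proceed with PBP2 assays, but also compare purified mutant and wild-type periplasmic domains by a size-sensitive method such as sedimentation, under conditions where wild type assembles beyond dimers, before classifying any mutant as specifically defective in PBP2 binding.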